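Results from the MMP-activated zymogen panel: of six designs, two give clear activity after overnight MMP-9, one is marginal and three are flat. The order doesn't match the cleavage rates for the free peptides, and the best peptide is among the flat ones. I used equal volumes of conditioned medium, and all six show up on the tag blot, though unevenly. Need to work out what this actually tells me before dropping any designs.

So far I know that two designs can be activated, but I can't rank them or drop the others. Equal volumes gave unequal amounts of zymogen, and an overnight endpoint mixes expression, cleavage and survival of the active enzyme. The peptide mismatch isn't surprising, since a site can be much less accessible in a folded protein.

I'll quantify the designs against a dilution series on the blot, match the inputs, and sample at 0, 1, 4 and 16 hours with and without MMP-9. Each sample gets an activity reading and a reducing blot. Mock medium plus MMP-9 will give the background, and a fluorogenic MMP substrate spiked into each medium will reveal inhibition by TIMPs or serum. If there's inhibition, I'll purify by the tag first.

If a design stays uncut, I'll add a flexible spacer upstream. If it's cut but inactive, I'll check the new N-terminus, because MMP-9 leaves part of its site on the product, which could block activity and explain my best peptide failing. That would mean moving the junction, while a correct terminus would point to misfolding. If activity rises and falls, I'll shorten the incubation.

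If yield and activity at matched input are both low, I'll suspect the scaffold. In a trypsin-family zymogen, replacing the propeptide can leave less activatable protein and make a good site look poor. For any built that way, I'll test versions with and without trypsinogen's acidic segment (DDDDK) upstream of the site, since its benefit with MMP sites is uncertain.

I'll rank by activation rate per amount of zymogen and by background without MMP-9, dropping only designs that stay flat at matched input after any scaffold retest. Meanwhile, the two positives go forward.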